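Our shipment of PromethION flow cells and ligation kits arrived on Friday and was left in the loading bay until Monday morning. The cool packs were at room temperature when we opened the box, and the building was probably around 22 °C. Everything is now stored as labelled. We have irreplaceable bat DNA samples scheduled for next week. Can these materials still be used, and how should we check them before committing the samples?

Yes, they are very likely fine. Unopened flow cells tolerate a few days at 22 °C well, and the ligation kits will probably have survived too, although their enzymes and motor-loaded adapter are the less certain part. Email Oxford Nanopore today with the lot numbers and delivery timeline so that any claim is on record.

Run a flow cell check on every cell now, after 20 minutes at room temperature. The PromethION warranty threshold is 5,000 pores, and anything below that should be reported promptly for replacement. Reserve the best cells for the bats and recheck them just before loading.

That check says nothing about the kits, so prepare a library from about 1 µg of lambda or expendable DNA that has sequenced well before, testing each kit lot and any third-party enzymes from the same box. Sequence it for an hour or two and compare recovery, pore occupancy, speed and read quality with your usual runs. If those match, go ahead, and wash the test cell for reuse. Low occupancy despite healthy pores and adequate loading points to the adapter or ligase, so repeat with fresh reagents and postpone the bats if necessary.

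On the day, start with your most plentiful sample, keep back half of each extract where possible, and watch the first hour before preparing the rest.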